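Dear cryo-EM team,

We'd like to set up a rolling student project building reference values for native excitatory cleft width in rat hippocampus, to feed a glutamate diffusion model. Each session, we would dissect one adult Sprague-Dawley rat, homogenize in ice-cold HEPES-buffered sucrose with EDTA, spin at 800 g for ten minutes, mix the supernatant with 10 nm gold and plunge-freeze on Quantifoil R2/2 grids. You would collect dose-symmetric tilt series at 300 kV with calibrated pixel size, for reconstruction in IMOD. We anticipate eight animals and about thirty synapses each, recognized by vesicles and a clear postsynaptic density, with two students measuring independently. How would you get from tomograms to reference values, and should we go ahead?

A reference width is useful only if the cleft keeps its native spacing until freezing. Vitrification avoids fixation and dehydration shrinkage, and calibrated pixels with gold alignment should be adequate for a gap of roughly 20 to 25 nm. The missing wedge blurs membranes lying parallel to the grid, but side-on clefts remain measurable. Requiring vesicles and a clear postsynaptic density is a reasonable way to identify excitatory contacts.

It does not show how much of each contact survived homogenization, however. What else could vary among those accepted? The postsynaptic side may have resealed into a compartment or remained as a torn, open patch, and a single average assumes that both keep the same spacing.

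General principles do not settle that assumption. Measurements on isolated terminals indicate that open ones can have clefts about a third wider than intact synapses despite a convincing density. Sealed ones remain close to intact width, even in sucrose with EDTA. The evidence is thin and the cause unknown, but comparing the classes within each preparation would reveal the bias.

Go ahead, but have the students label every postsynaptic membrane as sealed, open or uncertain before measuring. In IMOD, measure perpendicular gaps between facing surfaces, then average by synapse and animal for each class. Only the sealed class should supply the model's estimate of native width.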